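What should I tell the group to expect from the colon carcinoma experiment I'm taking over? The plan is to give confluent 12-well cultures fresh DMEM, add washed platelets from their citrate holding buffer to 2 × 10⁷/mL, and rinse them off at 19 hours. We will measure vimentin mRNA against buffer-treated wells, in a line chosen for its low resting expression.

People will ask whether we're harvesting too early, but 19 hours is within the usual 18–20 for this transcript.

My forecast depends more on an unstated assumption, that the inducer stays at rest until it meets the cells. When a reactive ingredient moves out of a protective solution, its new surroundings may set it off first. The measurement then reflects what survived the move as well as what the target can do.

DMEM supplies about 1.8 mM calcium, probably enough to let our platelets activate on their way down. I expect vimentin to rise, though perhaps by much less than it could. I can't predict the fold change, and a small one might get this line wrongly labelled insensitive.

I'll tell the group that medium calcium can blunt the induction, and add an EGTA series of 0, 1, 1.5, 2, 2.5 and 3.5 mM, pipetted just ahead of the platelets. Evidence from only one line suggests a gain near 2 mM and almost no induction beyond 3 mM. Each dose also gets buffer and TGF-β wells. We'll judge responsiveness at the best dose that leaves those controls and attachment unaltered.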